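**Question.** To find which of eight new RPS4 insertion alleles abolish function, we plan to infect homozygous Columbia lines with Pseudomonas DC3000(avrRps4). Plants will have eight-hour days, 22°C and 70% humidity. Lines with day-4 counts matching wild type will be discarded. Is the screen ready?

**Model answer.** The screen infers that a component works because the final response persists. That fails wherever a second input can drive the response. A fungus missing its fludioxonil sensor, for instance, still responds to very high doses of that fungicide by an unidentified route.

Here the second input is backup resistance, so true nulls could be thrown away. Columbia lacking RPS4 can match wild type at 22°C, partly because SNC1 compensates, although it can be fully susceptible at 24°C.

Move growth and infection to 24°C, and include empty-vector bacteria and a known null. Because laboratories report mixed results, first confirm that this null loses protection while wild type keeps it. If both remain protected, retest slightly warmer before discarding anything.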